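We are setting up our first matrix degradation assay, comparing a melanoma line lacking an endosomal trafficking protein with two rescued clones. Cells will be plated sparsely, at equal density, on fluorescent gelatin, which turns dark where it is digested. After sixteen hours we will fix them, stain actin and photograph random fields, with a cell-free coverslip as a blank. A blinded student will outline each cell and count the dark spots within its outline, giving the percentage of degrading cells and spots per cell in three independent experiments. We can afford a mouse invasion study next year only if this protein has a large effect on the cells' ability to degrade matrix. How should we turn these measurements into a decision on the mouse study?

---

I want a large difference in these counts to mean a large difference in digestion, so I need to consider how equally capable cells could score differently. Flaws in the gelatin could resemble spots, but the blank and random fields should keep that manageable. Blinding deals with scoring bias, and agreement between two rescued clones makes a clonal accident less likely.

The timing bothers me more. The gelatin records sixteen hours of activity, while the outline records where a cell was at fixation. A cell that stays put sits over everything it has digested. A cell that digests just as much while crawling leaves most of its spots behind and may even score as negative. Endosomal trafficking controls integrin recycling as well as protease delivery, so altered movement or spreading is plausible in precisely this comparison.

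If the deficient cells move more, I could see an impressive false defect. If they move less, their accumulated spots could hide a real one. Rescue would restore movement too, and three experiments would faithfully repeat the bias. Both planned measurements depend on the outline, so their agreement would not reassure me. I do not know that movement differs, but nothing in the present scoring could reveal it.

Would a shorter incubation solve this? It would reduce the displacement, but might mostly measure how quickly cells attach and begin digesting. The photographs will also show holes outside the outlines, but must a cell ever have stood over those? Proteases can be secreted or shed on vesicles, and endosomal trafficking helps govern that release. This protein could thus have a modest effect at the cell's underside and a large one at a distance. Adding everything together would understate whichever changes more, so I need to keep them apart.

I will retain the percentage of degrading cells, express underlying spots per degrading cell, and separately count outside spots per unit of cell-free area, subtracting the blank's background. The equal plating density and fixed incubation make that last measure comparable between lines. To address movement, I will film each line on the same gelatin, every ten minutes for sixteen hours. More distant spots without faster movement would point towards released protease, though more active cells could also leave more footprints, so I would not yet claim a mechanism.

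I do not know which compartment will change, or in which direction. I will recommend the mouse study if either shows at least a twofold difference from both rescued clones in all three experiments that travel cannot explain. I will turn it down only after examining both.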